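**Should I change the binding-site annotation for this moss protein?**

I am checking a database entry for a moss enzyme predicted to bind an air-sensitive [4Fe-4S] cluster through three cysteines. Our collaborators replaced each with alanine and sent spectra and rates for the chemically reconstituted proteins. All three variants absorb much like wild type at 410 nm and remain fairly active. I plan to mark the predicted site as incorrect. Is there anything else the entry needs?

**Best answer:** Get spectra taken straight after purification, before any iron or sulfide was added, with air exposure matched across samples. Work out A410/A280 for each variant, divide by the wild-type value, and compare with the same calculation after reconstitution and desalting.

Losing a genuine ligand can cost about half the cluster signal in freshly purified protein, yet leave a nearly normal spectrum and well over half the activity once it is reconstituted. The generous reagent supply probably fills the damaged site. Your present data therefore cannot reject the prediction.

Also ask for the three double mutants and the triple, reconstituted identically and assayed at equal loading within the linear range. If they stay folded and activity dwindles as more cysteines go, the site is supported. The triple is the best candidate for a cluster-free reference and reveals nonspecific absorbance. Cluster type still needs EPR plus iron and sulfide measurements.

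Few proteins are known to behave this way, so leave the annotation as "predicted" until those checks are done.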